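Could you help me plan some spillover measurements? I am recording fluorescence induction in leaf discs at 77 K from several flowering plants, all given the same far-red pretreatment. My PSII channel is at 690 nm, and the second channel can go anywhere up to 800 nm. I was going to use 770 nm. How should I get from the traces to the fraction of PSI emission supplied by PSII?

Scan R = Fv/Fm first, every 10 nm across 730–780 nm on fresh discs, and put each species' PSI channel at the minimum, typically around 750 nm. By 770 nm, PSI has faded faster than PSII's lingering tail, whose light masquerades as spillover.

Collect R690 and the Fm spectrum as well, because even the minimum needs correcting. Model PSII's share as γ = (a + bλ)/Fm(λ), and obtain a, b and PSI's own ratio RI by least-squares fitting of R = γR690 + (1 − γ)RI. Your fraction is (R/R690 − γ)/(1 − γ). Since γ is only estimated, include results for γ = 0–0.20.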